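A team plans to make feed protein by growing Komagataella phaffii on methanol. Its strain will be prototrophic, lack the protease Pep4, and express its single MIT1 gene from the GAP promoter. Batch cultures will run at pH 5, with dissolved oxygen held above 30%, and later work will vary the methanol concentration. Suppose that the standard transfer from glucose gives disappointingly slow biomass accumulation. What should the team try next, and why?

Oxygen limitation is the customary suspect in methanol cultures, but the controlled oxygen level makes it unlikely here.

The more telling detail is that a regulatory gene has lost its own inducible control. Where a pathway depends on its activator becoming abundant, the replacement promoter has to be judged against that induced abundance, under the inducing conditions. If it falls short, many enzymes are underproduced together.

Methanol sharply raises native MIT1 expression, but can lower the supply from GAP. The enzymes affected include alcohol oxidase, which generates formaldehyde, and dihydroxyacetone synthase, which assimilates it. Formaldehyde clears late, although its toxicity is only a plausible explanation for the slow growth. A team that adjusted only the medium might abandon a workable process.

One GAP-driven MIT1 copy is inadequate for normal methanol growth, so the team should vary gene dosage. It should construct one, two and perhaps three verified copies in the same background, with a native-promoter control, and compare MIT1, AOX1, DAS and FLD1 transcripts before the shift and hourly for four hours. During several days of growth, it should mix supernatants 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM formaldehyde standards. The lowest dosage matching control growth and clearance is likely to be two copies. These do not restore the normal response to methanol concentration, so the later work should use the native promoter.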